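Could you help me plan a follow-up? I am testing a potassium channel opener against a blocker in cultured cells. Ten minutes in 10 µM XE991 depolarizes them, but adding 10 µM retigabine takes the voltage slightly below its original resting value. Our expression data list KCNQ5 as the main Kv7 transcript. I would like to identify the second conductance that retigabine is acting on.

You may not need a second conductance. That XE991 dose spares roughly half the current through Kv7.5-containing channels, so anything beyond a doubling by retigabine overshoots baseline. Kv7.4, being well blocked, would barely recover.

Measure your block first. Clamp the cells and record Kv7 current in vehicle, XE991 and both drugs. Divide the current regained by the current lost, taking one as full rescue. Then deepen the block, and pursue another target if retigabine still works when inhibition is demonstrably almost complete. Reports from different laboratories disagree, so let your own recordings decide.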